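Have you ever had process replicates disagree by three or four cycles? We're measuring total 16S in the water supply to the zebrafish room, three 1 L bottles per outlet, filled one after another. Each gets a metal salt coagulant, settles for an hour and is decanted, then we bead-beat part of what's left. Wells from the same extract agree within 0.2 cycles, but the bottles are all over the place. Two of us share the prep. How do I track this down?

That is an 8- to 16-fold spread, and your agreeing wells place it upstream of the qPCR. I'd suspect the floc handling first.

1. Decanting and subsampling may be uneven, and the cells sit in clumps. Siphon to a fixed mark, centrifuge everything remaining and extract the whole pellet.
2. Variable metal carryover can bind DNA during bead beating or inhibit PCR. Standardize dose, pH and mixing, then dissolve the floc (EDTA suits many metal salts) and pellet and wash the cells before lysis.
3. The bottles may really differ, because the first catches stagnant water and loose biofilm. Flush for a fixed time, then fill one carboy, mix and split it.

Start by sorting your existing results by fill order and operator. A consistently high first bottle implicates sampling, while an operator offset suggests technique. Run some extracts at 1:10 too, where a shift well below 3.3 cycles indicates inhibition.

Next, split one mixed carboy and process three bottles each, with a blank apiece, since reagent background matters for total 16S. Add an equal amount of foreign DNA at lysis and assay it separately. If that varies, extraction is responsible. If it holds steady while 16S scatters, look at capture and decanting.

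Aim for agreement within about one cycle. Failing that, filter each liter through a 0.2 µm membrane and bead-beat it whole.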